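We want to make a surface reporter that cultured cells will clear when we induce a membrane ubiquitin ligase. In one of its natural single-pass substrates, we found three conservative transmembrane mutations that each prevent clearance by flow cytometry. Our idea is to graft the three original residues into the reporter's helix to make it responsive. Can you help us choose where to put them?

Check that there is something to graft first. Your mutations may block clearance by interfering, even if the original residues contribute nothing. In the natural substrate, convert the full hydrophobic segment to equal-length polyvaline, sparing the anchors, neighboring regions and cytoplasmic lysines. Verify normal surface expression, then compare clearance with wild type. If clearance survives, the replaced residues are dispensable, so look in the juxtamembrane regions for something to transfer. If it disappears, add your three residues back to the valine helix and look for rescue before building the reporter.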